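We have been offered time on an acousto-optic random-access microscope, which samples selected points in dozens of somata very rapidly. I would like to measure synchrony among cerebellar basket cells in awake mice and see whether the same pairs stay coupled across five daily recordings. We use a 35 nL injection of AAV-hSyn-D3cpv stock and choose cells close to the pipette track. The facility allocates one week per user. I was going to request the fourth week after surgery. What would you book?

Book days 5–9 after injection, and use mannitol. Your cells should be bright by days 3–4, but may be usable only until about day 6 without mannitol or day 12 with it. By the fourth week, many of your intended pairs could be gone. A different scanner does not change that timetable, and sampling only somata will hide the axonal blebbing that precedes death by two to four days.

1. Give 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus, and call that day 0. The extended timing applies to windows fitted 24 hours later, so same-day implantation may behave differently.
2. Take day 10 as a conservative finish. The latest start is the deadline minus the number of gaps times their length, or 10 − 4 × 1 = day 6. Starting on day 5 leaves one spare day. Without mannitol, the cautious finish is day 5, and your series will not fit.
3. Fix the surgery date from your allocated week. Do handling, rig familiarization and injection habituation beforehand. After about three days of recovery, train head fixation and map cells on days 3–4, provided the mice are well. If they need longer training, fit headplates in an earlier operation.
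4. Before committing, pilot your batch and dose, because the evidence behind these dates is slim. Collect full stacks of the same cells every two to three days from day 3. Put your deadline two to three days ahead of the first beaded axon, swollen soma or missing cell.
5. Add a stack to every point-scanning session, and reserve a short visit around day 12. Flag recordings that closely precede damage, even if brightness and resting calcium looked normal. Check fields you never scanned, where damage would argue against a laser effect.

Lower titers or more distant cells may allow a later booking, but confirm that in the pilot first.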